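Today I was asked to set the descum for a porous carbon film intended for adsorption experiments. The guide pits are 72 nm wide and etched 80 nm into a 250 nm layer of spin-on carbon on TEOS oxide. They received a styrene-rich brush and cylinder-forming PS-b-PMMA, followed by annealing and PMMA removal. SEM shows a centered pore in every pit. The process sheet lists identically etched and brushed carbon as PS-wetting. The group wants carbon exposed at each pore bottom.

The usual first move is a short oxygen etch sized for the brush and a little residue. Is there any reason to need more?

There would be if the walls preferred PS and the floor preferred PMMA. That can happen when guides go through carbon to TEOS, since the same styrene-rich brush can leave the oxide PMMA-wetting. PMMA then coats the bottom, and its attached PS builds a plug tens of nanometers thick under the cylinder.

These pits, though, stop 170 nm above the oxide. The polymer touches brushed carbon on the bottom as well as the sides, and that surface is already known to prefer PS. Nothing here draws a PMMA layer onto the floor. I expect little or no residue beyond the brush, although that expectation for PS-wetting floors rests on simulation.

I'll use the ordinary directional descum, timed as brush thickness divided by the in-hole rate, plus our normal overetch. A longer etch would just consume PS and carbon. Then I'll do the routine inspection of the first piece and release the rest.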